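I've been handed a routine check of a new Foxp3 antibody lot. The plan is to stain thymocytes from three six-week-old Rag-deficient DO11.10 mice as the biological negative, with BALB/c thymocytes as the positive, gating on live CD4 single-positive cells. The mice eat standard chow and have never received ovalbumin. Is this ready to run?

The obvious worry is that endogenous receptor chains would allow regulatory T cells to develop, but without Rag those chains can't be assembled.

I am still calling something negative because nobody stimulated it, and that fails when the environment supplies its own stimulus. In this strain's intestine, food or microbial antigens probably do so. The Foxp3+ percentage there can top wild type, varying with diet, and the cells look thymic by Helios, Neuropilin-1 and demethylation. Reports differ, so anyone sampling gut should check each tissue on each diet. Such cells would make a good antibody look nonspecific.

But that requires a site where the receptor meets something that triggers it. I'm sampling only thymus, which lacks a selecting agonist in these mice and stays essentially at zero even on chow. My negative is sound, and I'll stain both sets as written.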